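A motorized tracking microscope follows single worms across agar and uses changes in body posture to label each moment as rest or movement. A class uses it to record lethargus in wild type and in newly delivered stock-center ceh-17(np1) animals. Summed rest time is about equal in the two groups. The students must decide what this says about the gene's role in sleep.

**1. Why do equal totals fail to show that the gene is unnecessary?**

The strains differ at more than ceh-17. The stock also has fln-2(ot611), and its background hides a quiescence deficit that outcrossing reveals. Because the bias lies in the animals, neither a different instrument nor a larger sample removes it.

**2. What should the class do before interpreting the totals?**

They should test every strain, including controls and mating males, for ot611 by allele-specific PCR. After backcrossing to verified wild type, they should confirm that np1 is homozygous and ot611 is gone, then track the new line and both parents under matched conditions. Other variants leave during crossing, so fln-2 is only a suspect until ot611 is put back alone.

**3. What can the existing tracks reveal?**

They can expose faulty sleep homeostasis. Students should model each sleep bout's length from the preceding motion bout's length, genotype and their interaction, with worm as a random effect. Wild type rests longer after moving longer, whereas this response is impaired in stock and outcrossed mutants alike.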